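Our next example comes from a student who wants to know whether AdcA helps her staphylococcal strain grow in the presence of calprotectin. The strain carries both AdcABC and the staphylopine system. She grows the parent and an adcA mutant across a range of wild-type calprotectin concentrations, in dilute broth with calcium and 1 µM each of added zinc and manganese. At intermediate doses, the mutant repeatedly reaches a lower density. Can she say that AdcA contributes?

A hasty verdict of "reagent artifact" would throw away a sound finding. You might be tempted by it because adcA defects can mislead when they are measured with zinc-only calprotectin. That variant no longer holds manganese and ferrous iron, and the freed metals are thought to obstruct zinc delivery by staphylopine. AdcA can then look more important than it is against the native protein. Flooding the medium with manganese could do something similar.

But look at what went into her wells. She used wild-type protein, with both sites intact, and only a small manganese supplement. She has already measured growth in the metal environment she wanted to ask about.

So we proceed normally. Take off the blank, and divide each strain's treated density by its untreated density. Divide the mutant's ratio by the parent's, and subtract the answer from one. That gives the defect at each dose. If it is reliably above zero across independent cultures, then yes, AdcA supports her strain's growth against calprotectin under these conditions.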